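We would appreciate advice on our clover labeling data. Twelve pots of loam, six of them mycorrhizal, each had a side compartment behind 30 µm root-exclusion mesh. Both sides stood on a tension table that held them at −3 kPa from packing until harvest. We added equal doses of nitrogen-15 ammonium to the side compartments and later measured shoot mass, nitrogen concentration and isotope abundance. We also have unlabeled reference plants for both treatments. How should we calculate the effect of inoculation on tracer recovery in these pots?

A direct comparison of treatments will do. Mesh can distort such comparisons when loam dries and loses contact with it, cutting off water flow in controls while hyphae apparently span the gap. Extrapolating to undivided soil then requires fungus-free baselines with and without mesh. Your soil stayed at −3 kPa on both sides, so that drying never occurred, and your question concerns the pots themselves.

For each plant, subtract the matching unlabeled reference's atom percent nitrogen-15 from the measured value. Divide by 100 and multiply by total shoot nitrogen, which is dry mass times nitrogen concentration, expressed in moles. Divide that amount by the moles of excess nitrogen-15 applied to obtain fractional recovery.

Subtract mean control recovery from mean inoculated recovery, and report a Welch confidence interval with pots as replicates. The controls account for tracer arriving without the fungus, by diffusion and mass flow. Confirm colonization and show shoot masses too, because larger plants may draw more tracer. Describe the result as the effect of inoculation on shoot recovery under these moist conditions.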